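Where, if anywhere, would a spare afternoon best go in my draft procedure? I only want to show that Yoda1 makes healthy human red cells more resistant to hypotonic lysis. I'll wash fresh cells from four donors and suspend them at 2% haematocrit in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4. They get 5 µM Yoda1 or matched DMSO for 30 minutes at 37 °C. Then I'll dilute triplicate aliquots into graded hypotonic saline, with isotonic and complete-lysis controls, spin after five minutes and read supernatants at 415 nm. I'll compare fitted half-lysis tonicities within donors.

Your buffer supplies what the expected mechanism needs. Yoda1 opens Piezo1, the 2 mM external calcium provides an influx to activate the Gardos channel, and 4 mM potassium leaves a steep outward gradient. Potassium, chloride and water then leave, so the cells can take up more water before bursting. Thirty minutes at 37 °C should be ample, and washing removes plasma proteins that might bind the compound.

Sodium entry through Piezo1 could oppose the shrinkage, but potassium loss should dominate over this interval. The absence of glucose is unlikely to matter for fresh cells in half an hour, and the light buffering is tolerable at 2% haematocrit. Diluting out Yoda1 during the challenge will not undo its effect, since cells cannot recover their lost potassium in five minutes. Water equilibrates within seconds, so that interval is also long enough for osmotic lysis.

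On the measurement side, buffer carried over with each aliquot raises the final tonicity, but equally in both arms, so it cannot create a shift between them. Matched DMSO covers the solvent. Lysis caused by the treatment itself would show in the isotonic controls, while the complete-lysis controls set the scale and would immediately reveal readings beyond the instrument's range at the strongly absorbing 415 nm band. Comparing within donors removes baseline differences in fragility, and four donors are reasonable for demonstrating a large, consistent shift. Channel blockers or a calcium-free arm would address the mechanism, which goes beyond what you want to claim.

Nothing here needs the spare afternoon. Run the procedure as written, and take a consistently lower half-lysis tonicity with Yoda1 as showing increased resistance.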